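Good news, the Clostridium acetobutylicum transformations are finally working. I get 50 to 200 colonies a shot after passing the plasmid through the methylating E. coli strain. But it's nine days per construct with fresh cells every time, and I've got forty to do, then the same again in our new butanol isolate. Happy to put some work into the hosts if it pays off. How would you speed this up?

I'd remove the restriction barrier and freeze competent cells, which should pay off over eighty transformations.

1. Assuming ATCC 824, delete the Cac824I gene (CA_C1502). Mutants accept unmethylated DNA, eliminating the E. coli passage.
2. Meanwhile, methylate all forty plasmids in parallel and electroporate eight to twelve per cell batch. You only need a few colonies each.
3. Test single-use aliquots frozen anaerobically at −80 °C in electroporation buffer with 10% DMSO. Even a tenfold loss leaves enough.
4. Get the new isolate's genome and methylome now, since its restriction systems may differ. Compare methylated and unmethylated plasmid, then match its methylation to get the first nuclease knockout in.

Check solvent production in each edited host, and confirm that the 824 derivative retains pSOL1, which can be lost during passaging.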